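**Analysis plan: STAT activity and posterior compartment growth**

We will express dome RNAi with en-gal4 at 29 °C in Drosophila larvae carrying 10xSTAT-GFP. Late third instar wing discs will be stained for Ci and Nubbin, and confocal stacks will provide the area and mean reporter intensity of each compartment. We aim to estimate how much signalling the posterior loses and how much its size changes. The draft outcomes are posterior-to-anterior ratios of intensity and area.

The compartments of a wing disc are linked by a secreted ligand, Unpaired, whose expression JAK/STAT normally restricts. Anterior dome RNAi raises that expression and drives posterior signalling above normal, producing ectopic wing tissue. Whether posterior knockdown does the same to the anterior is not established. If it does, a within-disc ratio would conceal the anterior response and overstate the knockdown, so our primary reference will be separate discs.

1. **Controls.** We will raise en-gal4 larvae with the reporter but no hairpin in parallel at 29 °C. Both genotypes will be staged and stained together, then imaged at identical settings.

2. **Measurements.** We will define compartments by Ci, and record area and background-subtracted mean GFP for each.

3. **Primary outcomes.** Each value will be divided by the mean for the matching compartment of control discs. Signalling loss will equal 1 − (experimental posterior GFP ÷ control posterior GFP). Areas will be normalized in the same way, and anterior results will be reported in their own right.

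4. **Use of the anterior.** If it is brighter than control or contains ectopic Nubbin, we will reject it as a baseline. If it matches, we will accept it as a reporter baseline for this driver and stage. If we cannot make the comparison, we will rely on separate controls.

5. **Alternative inhibitor.** If the anterior is altered, we will first try truncated Dome (UAS-domeΔCYT), confirm that posterior GFP falls, and repeat step 4. With en-gal4 at 29 °C, this construct shrinks the posterior, so we expect a posterior-to-anterior area ratio of about a quarter of normal. Discs that lose the compartment altogether also lose the anterior Dpp stripe, and will be scored separately.

Our conclusions about signalling and growth will rest on each compartment's comparison with its driver-only counterpart.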